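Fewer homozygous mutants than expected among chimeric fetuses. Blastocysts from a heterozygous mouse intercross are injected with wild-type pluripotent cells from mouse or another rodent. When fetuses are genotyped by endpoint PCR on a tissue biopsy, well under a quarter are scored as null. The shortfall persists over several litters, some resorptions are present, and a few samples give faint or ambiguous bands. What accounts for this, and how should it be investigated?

Most likely the nulls are present but are being scored as heterozygotes. The biopsy contains wild-type donor cells, so a null host gives both bands, and even a few percent donor DNA can do this in endpoint PCR. Cells from another rodent do the same if the primer sites are conserved, with mismatches or low contribution producing faint bands.

Check the existing counts first. Miscalling leaves wild types near 25% and pushes apparent heterozygotes toward 75%, whereas death of the nulls moves the ratio toward one third and two thirds. Separating these takes large numbers, so retesting is quicker, beginning with ambiguous samples and any heterozygotes whose target organ is almost entirely donor derived.

The fix is to genotype host cells alone. Sort reporter-negative cells from dissociated tissue, ideally also selecting for a host marker such as a distinguishing CD45 allele, because reporters can silence. For another species, use mouse-specific primers and confirm that pure donor DNA gives no product. For mouse donors with only stored DNA available, use digital PCR to measure the mutant allele and a donor marker, then correct for the donor fraction. Without that correction, a null with 50% donor cells looks heterozygous. Include known genotypes, deliberate mixtures and a water control, and re-extract faint samples to exclude poor DNA. Rinse future biopsies well, since maternal tissue also supplies a wild-type allele.

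If the deficit survives retesting, the next explanation is that nulls die because donor cells fail to rescue them. This is especially plausible if the gene is needed in trophoblast or yolk sac endoderm, which these cells rarely populate. Resorptions alone do not establish this, as transfer and interspecies chimerism both cause them. Compare injected and uninjected embryos from the same cross, count all implantation sites, and genotype at E9.5 to E10.5 or before the losses begin.

Reconfirm the parents' genotypes too, because one mistyped wild-type stud produces litters with no nulls.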